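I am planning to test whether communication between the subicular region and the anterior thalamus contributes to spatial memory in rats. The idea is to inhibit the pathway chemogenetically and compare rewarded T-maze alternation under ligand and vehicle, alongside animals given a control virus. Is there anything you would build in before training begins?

Yes, train them from the outset for trials on which the maze turns, as well as ordinary ones. This inhibition impairs alternation on a rotated maze while leaving no clear mark on a stationary one. My own view is that unmoved arms supply local cues that let the rats compensate. Between sample and choice, turn a cross maze a quarter or half turn, unpredictably and either way. Re-form the T, start from the same place in the room, and reward the room location opposite the sample. Keep landmarks visible, and test both versions at one delay.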